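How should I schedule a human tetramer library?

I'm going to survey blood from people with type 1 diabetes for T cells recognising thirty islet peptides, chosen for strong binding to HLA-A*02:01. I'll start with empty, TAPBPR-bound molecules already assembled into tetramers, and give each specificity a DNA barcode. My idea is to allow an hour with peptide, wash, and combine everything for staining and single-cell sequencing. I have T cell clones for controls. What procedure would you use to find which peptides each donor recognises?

A rushed library could credit T cells to the wrong peptide. Any TAPBPR left on HLA-A*02:01 tetramers swaps bound peptide for free peptide, so a barcode may no longer identify what its tetramer displays. Washing the chaperone out stops detectable exchange, but it must first have let go.

HLA-A*02:01 monomers release it within an hour at room temperature when given a high-affinity peptide. For human tetramers, the time isn't established. Mouse H-2Dd tetramers give reason to check: with the one tight binder for which timing is known, an hour leaves TAPBPR that exhaustive washing won't remove, and half-maximal staining takes about 2.5 times more reagent than after overnight loading.

I would proceed this way.

1. Attach the barcodes, then leave each tetramer overnight at 4 °C with a tenfold molar excess of its peptide.
2. Add a tenfold molar excess of biotin for one hour at room temperature to fill vacant streptavidin sites.
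3. Keeping the specificities apart, wash with 1,000 volumes of PBS on 100 kDa spin filters.
4. Compare what the filters retain with a no-peptide control by SDS-PAGE. Loss of the TAPBPR band demonstrates bulk removal, and loading only indirectly. Where the band survives, don't pool, and check both the wash and peptide binding.
5. Titrate on the matching clones, with refolded and irrelevant-peptide tetramers for comparison.
6. Expose a washed sample to a different high-affinity peptide. It should not stain the clone that recognises this second peptide.

If the hour matters to your schedule, divide one batch between one-hour and overnight loading and wash the halves identically. Switch only if the shorter incubation also loses the band and gives a matching titration. Otherwise stay with overnight, and combine the library only when neither chaperone nor exchange is detectable.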